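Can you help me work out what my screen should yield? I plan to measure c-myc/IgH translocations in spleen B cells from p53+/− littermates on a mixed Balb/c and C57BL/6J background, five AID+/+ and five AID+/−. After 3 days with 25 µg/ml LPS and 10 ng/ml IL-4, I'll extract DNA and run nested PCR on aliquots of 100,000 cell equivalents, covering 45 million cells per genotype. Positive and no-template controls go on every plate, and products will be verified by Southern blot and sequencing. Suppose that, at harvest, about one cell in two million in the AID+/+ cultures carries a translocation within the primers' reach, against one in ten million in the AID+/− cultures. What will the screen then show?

A misleading result with clean controls could arise if p53 heterozygosity or background alleles altered the effect of AID dose. Both groups share the p53 genotype, however, and littermates spread background differences broadly across them. More decisively, the stated frequencies are those at harvest, so they already include such effects, which could only limit generalisation to other mice.

A concentrated positive control could also conceal poor detection of single molecules. Each aliquot contains roughly 0.6 μg of DNA, a reasonable load for nested PCR, so severe losses are unlikely. Moderate losses would lower both counts while preserving the expected ratio.

Each genotype supplies 450 reactions. The AID+/+ samples should contain about 22.5 translocations, or 0.05 per reaction, and the AID+/− samples about 4.5, so two templates will rarely share a tube. The screen should therefore show about 22 positive reactions against four or five, with rough sampling ranges of 13–32 and 1–9. The chance of none in the heterozygotes is about 1%. A clear reduction with one AID copy is the likely result, around fivefold, although the small counts will leave the exact ratio imprecise.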